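## Replicate agreement can erase a line's predominant change

Plantlets of one tissue culture-derived line can carry different megabase-scale losses of parental alleles. Keeping only variants shared by all replicates then discards real changes, even one carried by about 90% of plantlets. One sample that retains the alleles is enough to erase it.

This happens because the line is genetically mixed, both among plantlets and within a plant (chimerism). Roots can show essentially complete loss while leaves and stems retain the allele at a reduced level.

These losses are likely one-copy deletions, but recombination remains possible. The advice is the same either way.

## Compare each sample with the parent

To find large events, compare each sample separately with the parent group, using two to four samples per line and four parent samples. Use sites heterozygous in every parent sample, requiring depth above 10 and more than five reads per called allele. Plot sites that become homozygous along each chromosome. Keep clusters spanning neighboring genes, even those found in only one sample.

## Genotype many plants and several organs

A loss seen in one replicate can be common or rare, so follow up in genomic DNA. A recommended design, not compared with alternatives, uses roots from about 50 plantlets for prevalence. Roots alone can hide chimerism, so also genotype three leaves, one stem, one rhizome and three roots from each of three plants, with matching parent controls.

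## Check an existing filtered analysis

If you have already required agreement, rerun the comparison per sample. As a control, compare each parent sample with the other parent samples. If extra clusters appear above this background, keep them and confirm them in DNA, since silencing can mimic loss in RNA. If none appear, keep the filtered result, but do not conclude that the line is uniform. A few samples can miss other types, and chimeric plants can agree with each other.

## Where agreement still belongs

The effect is established for one chromosome of one triploid banana line, screened by RNA-seq. In some other banana lines, replicates agree and the filter retains large losses. Do not assume that other crops or ploidies are exempt.

Pool repeat libraries from one extract, since their differences are technical. Discard isolated low-depth losses whose neighbors keep parental ratios.

For point markers that identify a cultivar, require agreement and validate in independent plants, because a variant carried by only some plants would misidentify the rest. For large events, compare each sample separately with the parent.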